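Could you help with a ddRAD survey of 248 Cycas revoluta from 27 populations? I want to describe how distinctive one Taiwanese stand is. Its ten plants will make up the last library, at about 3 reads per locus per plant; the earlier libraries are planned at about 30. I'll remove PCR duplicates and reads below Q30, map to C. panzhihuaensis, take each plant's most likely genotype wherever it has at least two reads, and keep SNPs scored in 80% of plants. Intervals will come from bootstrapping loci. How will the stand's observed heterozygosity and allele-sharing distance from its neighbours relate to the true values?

Let's start with what these tools assume. Duplicate removal by position was built for randomly sheared DNA. Our ddRAD fragments share restriction-site ends, so it would collapse independent reads to about one per locus. We need molecular tags, or we must skip that step.

Hard genotype calling assumes enough reads to see both alleles. A heterozygote shows only one allele half the time with two reads, and a quarter of the time with three. With Poisson depth averaging three and our two-read minimum, we lose roughly a quarter of heterozygotes, against almost none at 30 reads.

Those errors also affect distance. Against a homozygous neighbour they average out, but two matching heterozygotes now appear to differ by one allele. Our 80% filter won't protect us, because the stand is only 4% of the plants, and bootstrapping just puts intervals around biased values.

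So we should expect observed heterozygosity roughly 25% too low and allele-sharing distance too high, making the stand look more inbred and distinctive than it is. We should resequence it to about 30 reads alongside some neighbours. Failing that, we can use genotype likelihoods and downsample the neighbours to three reads to measure the artefact.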